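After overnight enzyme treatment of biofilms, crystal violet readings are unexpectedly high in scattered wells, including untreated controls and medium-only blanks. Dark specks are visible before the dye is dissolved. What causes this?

The likeliest cause is precipitated crystal violet. Particles land in random wells, survive rinsing and then dissolve to give high readings. Since untreated wells and blanks are affected, the enzyme is unlikely to be responsible. Make fresh 0.1% stain, let it dissolve fully and pass it through a 0.22 µm filter. Keep the lid on during staining and rinse with distilled water before any dye dries.

Next is contamination, since small microbial clumps stain darkly and overnight incubation gives them time to grow. Use fresh medium and filter-sterilised buffer and enzyme. Less likely is precipitate from the medium or buffer trapping dye, especially if calcium meets phosphate. In that case, change to Tris or HEPES and rinse before staining.

To separate these, stain a few columns of an unused plate with the old dye and a few with fresh, filtered dye. Specks with only the old dye settle it. If both are clean, incubate medium and buffer blanks overnight and examine them unstained under the microscope for cells or crystals, streaking any suspect wells on agar.

Repeat the affected experiment, because subtracting an average blank cannot correct random specks. Photograph the next plate before dissolving the dye, so that any exclusions rest on visible debris.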